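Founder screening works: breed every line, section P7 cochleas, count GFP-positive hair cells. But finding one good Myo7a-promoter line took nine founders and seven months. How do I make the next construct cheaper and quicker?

I'd switch to a targeted knock-in, since most of that founder variation comes from insertion site and copy number. For expression in all hair cells, use CRISPR to add P2A and your cargo just before the endogenous Myo7a stop codon. You'll usually need only two or three correctly targeted founders. Sequence both junctions, check for extra donor copies in the F1s, and confirm hearing by ABR, since Myo7a is a deafness gene. If you already have a good hair cell Cre, a lox-stop-lox cassette at Rosa26 is a good alternative, especially for strong expression.

If you need outer hair cells, replace the standard Myo7a promoter. It follows only the canonical isoform, so it's strong in inner hair cells but weak in apical outer hair cells and essentially off in basal ones, which extra founders are unlikely to fix. Pou4f3 or Myo15 elements are candidates to test at P7.

If you stay with random integration, test the construct first by electroporating neonatal cochlear explants. That catches dead constructs, though it won't predict position effects. Then screen some injected F0 pups directly at P7. This sacrifices those founders and they may be mosaic, but about a month after injection you'll know whether the construct deserves breeding.

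Either way, replace sections with whole mounts counterstained with phalloidin. They're quicker and show patchiness from base to apex at a glance. Score inner and outer hair cells separately in each turn. Breed founders in parallel, favor males because they can cover several females, and drop poor lines after the first informative litter.

If you only need expression in hair cells rather than a stable line, injecting AAV9-PHP.B into the inner ear at P0 to P2 gives results in weeks, provided the whole cassette fits within about 4.7 kb.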